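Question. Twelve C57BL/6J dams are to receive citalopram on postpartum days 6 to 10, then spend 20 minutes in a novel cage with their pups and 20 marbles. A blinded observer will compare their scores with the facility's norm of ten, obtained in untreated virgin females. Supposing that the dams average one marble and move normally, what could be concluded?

Model answer. The benchmark and the subjects belong to different populations. A benchmark carries its own population's typical rate, and overpredicts wherever the natural rate is lower. Similarly, a culture-adapted virus control, possibly because it is more abundant, promises more sequencing reads than field samples provide.

Here the virgin norm exaggerates what the dams would have buried untreated, so an ordinary maternal score would be credited to citalopram.

Nothing about efficacy follows, because untreated dams with pups also bury about one marble, in either home or novel cages. Adding vehicle dams is necessary, but would leave both groups at the floor. Both must be tested without their litters, after 30 minutes of separation, with pups kept warm and out of hearing. Under those conditions, limited evidence indicates that 5 mg/kg/day for five days reduces burying to about the pups-present level. It does not affect virgins, which can therefore supply neither the baseline nor the expected drug response.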